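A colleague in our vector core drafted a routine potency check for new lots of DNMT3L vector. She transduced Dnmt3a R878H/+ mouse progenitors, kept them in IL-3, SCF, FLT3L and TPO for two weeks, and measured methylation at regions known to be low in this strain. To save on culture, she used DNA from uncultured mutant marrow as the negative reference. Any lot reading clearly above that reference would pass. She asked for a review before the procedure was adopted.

As written, this check could pass a dead lot. The R878H protein suppresses normal DNMT3A only partly, and these progenitors regain some methylation over two weeks even with empty vector. Sustained DNMT3A expression in cytokines is the likely explanation. Exceeding uncultured marrow therefore does not establish potency.

The essential repair is to grow empty-vector cells beside every lot and harvest them together. Call their methylation C and that of fresh wild-type marrow W, and define potency as (lot − C)/(W − C). Include wild-type DNMT3A as a positive control.

She should also revisit replication. If culture closes half the original gap, detecting full restoration takes about four times as many replicates at the same variance. One half is only a planning figure, as data on the drift are sparse, so she should measure it over the complete two weeks in her own medium.

Switching to Dnmt3a-null cells would steady the baseline but ruin this particular assay, because DNMT3L needs DNMT3A to rescue.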